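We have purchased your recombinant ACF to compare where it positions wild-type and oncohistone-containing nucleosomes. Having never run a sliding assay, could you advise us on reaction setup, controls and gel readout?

Start with fluorescently labeled, end-positioned 601 nucleosomes carrying a 60 to 80 bp flank. Use 20 nM nucleosome and titrate 2 to 20 nM ACF in 20 mM HEPES pH 7.6, 50 mM KCl, 3 mM MgCl2, 1 mM DTT and 0.1 mg/ml BSA at 30 °C. Add 1 mM neutralized ATP, sample at 0, 2, 10, 30 and 60 minutes, and quench with excess plasmid DNA, EDTA and glycerol.

Run a native 5% polyacrylamide gel in cold 0.5× TBE. Centered nucleosomes migrate more slowly than end-positioned ones.

Include no-ATP and no-ACF controls for each substrate, since mutations can alter mobility, plus free DNA and a centered marker. Always run wild type alongside, and extend incubations until patterns stop changing, so that slow sliding is not mistaken for altered positioning. Nucleosomes with just one defective acidic patch can linger at the center before moving toward an end when ACF is limiting, so for those, also run 100 nM ACF and sample out to about 90 hours.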